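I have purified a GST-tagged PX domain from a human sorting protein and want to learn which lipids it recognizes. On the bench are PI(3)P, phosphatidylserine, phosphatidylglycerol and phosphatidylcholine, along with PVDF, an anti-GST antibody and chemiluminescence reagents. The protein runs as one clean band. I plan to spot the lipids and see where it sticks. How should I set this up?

Most people would block the spotted membrane first, as for a western blot, and add the protein afterward. That order can make real binding faint or invisible.

To see why, work backward from the image. Light comes from antibody, antibody marks retained protein, and protein is retained only if it reaches the lipid. Head groups extend less than about 1.5 nm, so a bulky blocker arriving first could cover them. If both proteins arrive together, yours can compete for the lipid, while the blocker, in several-thousand-fold excess by mass or more, still coats the membrane. Blocking and binding should therefore share one step.

1. Spot 0.5–1 µL of each lipid in 65:35:8 chloroform:methanol:water, using tenfold dilutions from 10 to 0.01 mg/mL. Dry for 30–60 minutes.
2. Make fresh 3% BSA in PBS with 0.1% Tween 20 (PBST), and mix in the domain at 1–5 µg/mL.
3. **Put the dry, unblocked membrane directly into this mixture.** Rock for 1.5 hours at room temperature or overnight at 4°C.
4. Wash in PBST four times, for 10 minutes each.
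5. Apply anti-GST and then HRP-conjugated secondary antibody, each for one hour at room temperature in blocking buffer, repeating the washes after each.
6. Image by chemiluminescence without saturating the spots.

Include a solvent spot, a nonbinding lipid, an unrelated GST-tagged protein and a known binding pair. If spots are weak, raise the lipid concentration, because larger drops mainly spread and extra protein invites background.

Masking is an unproven explanation, and the evidence covers few lipid–protein pairs. You can check the effect by running duplicate strips in both orders, with equal protein incubation times and a shared exposure. Either order can give false positives, so confirm new interactions by liposome sedimentation or microscale thermophoresis.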